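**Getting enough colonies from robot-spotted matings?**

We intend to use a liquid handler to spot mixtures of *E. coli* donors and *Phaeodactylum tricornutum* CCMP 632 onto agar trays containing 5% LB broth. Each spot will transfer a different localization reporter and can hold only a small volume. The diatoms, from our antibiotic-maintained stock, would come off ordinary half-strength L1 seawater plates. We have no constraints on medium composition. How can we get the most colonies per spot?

**Best answer**

Start four days before the robot runs, by putting 5% LB in the diatoms' growth plates as well. For CCMP 632 maintained on antibiotics, that growth period gives over twice the cells and over twice the conjugation colonies per cell. Having LB in the mating agar alone misses this gain, and harvesting extra plain plates will not help once a spot is full.

Make the plates with half-strength L1, 1% agar and 5% LB. Incubate for four days at 18°C on a 14-hour light period, then resuspend the diatoms at 5 × 10⁸ cells/mL. Have the robot mix them one to one with concentrated donor and spot onto your LB-containing trays. Mate in the dark for 90 minutes at 30°C, leave two days for recovery under growth conditions, and transfer to LB-free selective agar.

Your donors and spot format may shift the size of the improvement, but the change is made to the recipient culture before any dispensing happens. Load the robot with LB-grown diatoms.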